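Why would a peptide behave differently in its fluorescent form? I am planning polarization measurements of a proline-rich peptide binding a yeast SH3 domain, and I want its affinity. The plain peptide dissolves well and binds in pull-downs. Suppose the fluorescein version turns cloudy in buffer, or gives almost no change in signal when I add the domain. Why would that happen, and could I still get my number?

Two things can spoil a tracer. Labeling can make a soluble peptide insoluble. That is known from practical experience, and although added hydrophobicity is a plausible explanation, cloudiness would not establish it. Separately, a weak tracer remains mostly unbound unless you supply much more protein, so polarization hardly moves. Neither puts the interaction out of reach, because a different peptide can carry the dye.

Test your conjugate first. Dilute it in assay buffer and read fluorescence before and after spinning it. Titrate the supernatant with SH3 protein known to bind the plain peptide, then compete with the plain peptide, including tracer-only and nonbinding controls. Keep it if it stays dissolved and its signal is saturable and displaceable. This tells you whether it is usable, without explaining any failure.

If it fails, do the following.

1. Find another ligand for the same SH3 surface, ideally a tighter one, that is soluble when labeled. Look for shared key residues and domain mutations that disrupt both interactions.
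2. Measure its Kd by titrating 0 to 4 µM domain, with the site exposed, into 0.1 µM tracer.
3. Combine 0.1 µM tracer with enough domain for half-maximal binding, and add 0 to 40 µM of your plain peptide. Use 0.4 µM domain for a Kd near 0.4 µM. These amounts suit a low-micromolar competitor, so adjust them for other affinities.
4. Accept the tracer only if your peptide causes a sigmoidal fall and a nonbinder does not. Fit a competition model.

The method is established in a spectrometer for Mif2 and Ame1 binding Mtw1-Nnf1, which makes step 4 essential for an SH3 pair. It hasn't been weighed against changing the dye or linker, and calorimetry can indicate several-fold weaker binding. Once step 4 passes, report an approximate, indirect affinity and use your plain peptide as the positive control from then on.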